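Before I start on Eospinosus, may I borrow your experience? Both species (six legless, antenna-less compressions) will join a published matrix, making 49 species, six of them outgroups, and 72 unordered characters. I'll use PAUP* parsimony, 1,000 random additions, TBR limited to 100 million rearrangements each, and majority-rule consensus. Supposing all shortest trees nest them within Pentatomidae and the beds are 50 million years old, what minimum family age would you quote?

I'll follow the evidence from insect to date. Burial removed the legs and antennae and flattened the rest, so I'd score lost or distorted features as unknown. Could the remainder mislead? Missing entries usually let a fossil wander among branches, whereas you suppose that both species stay inside the family in every shortest tree. A false placement would need misleading preserved characters, so I'd check that the supporting ones include more than outline and spines, which readily converge.

Next the scores become trees, and I wonder whether parsimony or the capped search could manufacture the placement. The search would have to miss equally short or shorter trees that exclude both fossils. With only 49 species, 1,000 starts and up to 100 million rearrangements each, that is very unlikely. Another optimality criterion might shuffle weakly supported genera, but the age changes only if both fossils lose their nested position, and nothing here suggests that.

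The consensus then discards minority arrangements, which can make internal relationships look firmer than they are. Yet a placement shared by all shortest trees survives even strict consensus, so nothing I need is lost. Finally, the rock dates the insects' burial, leaving out all the family's earlier history. That is why the number is a minimum.

I'd quote a minimum age of 50 million years, early Eocene, for Pentatomidae. It applies to the crown family if the fossils nest among its living members, as you describe. For a formal calibration, use the younger limit of the beds' dating uncertainty.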